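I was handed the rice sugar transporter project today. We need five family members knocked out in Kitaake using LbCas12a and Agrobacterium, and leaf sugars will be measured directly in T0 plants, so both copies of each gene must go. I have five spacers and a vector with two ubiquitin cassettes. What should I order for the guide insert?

My first thought is a compact array, since Cas12a can cut out its own guides. But I need ten alleles hit in one plant, and that layout would probably manage it in only a minority of lines. A strong promoter and a ribozyme at each end won't reliably rescue it.

So I'll order five hammerhead-crRNA-HDV units and join them by Golden Gate in the second ubiquitin cassette, leaving the first for the nuclease. It is the pairing of individual ribozymes with a separate Pol II cassette that gets close to complete biallelic editing. I would share one transcript only if size forced me to.

The evidence rests on few guide sets and callus grown at 32 °C, and other labs have mixed results. I'll check our incubator and genotype 30 independent lines, confirming by amplicon sequencing. The fraction f that is biallelic at all five sites will size later batches: ln(0.05)/ln(1-f) lines gives a 95% chance of at least one. If one site lags, I'll suspect its spacer before its position.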